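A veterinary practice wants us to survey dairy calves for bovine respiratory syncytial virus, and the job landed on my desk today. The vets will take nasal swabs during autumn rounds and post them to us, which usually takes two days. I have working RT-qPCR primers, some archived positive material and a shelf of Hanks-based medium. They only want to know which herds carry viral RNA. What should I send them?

Calf mucus contains RNases, so a weak positive could fade in the post. Hanks-based medium will not prevent that, and nothing I add afterward will reverse it. I want digestion to start at the farm, which means supplying proteinase K already diluted in the collection tubes. That is practical because it keeps in plain water for a fortnight at room temperature.

I will dispense 1 mL portions at 0.4 mg/mL in nuclease-free water and date them. The vets will drop swabs straight in. By day three I will give the sealed tubes 30 minutes at 37°C, followed by 30 at 75°C, before extracting. They will be useless for culture or antigen tests.

I am borrowing from modest SARS-CoV-2 evidence, so I cannot assume either preservation or inactivation for this virus. First I will spike pooled calf mucus at moderate and barely detectable levels into new and aged tubes. After zero, one and three days at the warmest postal temperature, I will compare them against commercial RNA stabilizer. If Cq holds, paired calf swabs come next.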